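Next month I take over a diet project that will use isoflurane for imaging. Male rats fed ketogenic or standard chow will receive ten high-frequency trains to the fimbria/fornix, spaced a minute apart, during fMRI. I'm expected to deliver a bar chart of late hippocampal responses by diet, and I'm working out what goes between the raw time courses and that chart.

Under medetomidine, male rats stimulated this way show either a short or a long-lasting first hippocampal response, with bigger late responses in the long-lasting sessions. Should that carry over to isoflurane, which isn't established, lopsided groups could fake a diet effect.

I'll therefore hide the diet labels, overlay normalized stimulated-side dorsal hippocampal traces, and sort them by recovery before train two. Given one pattern, I'll pool. Given two, I'll list counts per diet and compare their late responses in controls. Unless those clearly match, I'll try a single-class chart and show it beside the pooled one.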